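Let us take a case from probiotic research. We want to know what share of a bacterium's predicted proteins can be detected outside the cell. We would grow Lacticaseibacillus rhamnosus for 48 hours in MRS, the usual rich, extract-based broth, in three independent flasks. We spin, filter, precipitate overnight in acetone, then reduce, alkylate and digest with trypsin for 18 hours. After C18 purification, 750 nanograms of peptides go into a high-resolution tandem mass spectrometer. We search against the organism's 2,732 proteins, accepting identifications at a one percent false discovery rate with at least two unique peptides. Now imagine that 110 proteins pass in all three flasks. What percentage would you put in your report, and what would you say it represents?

We start with 110 divided by 2,732, or 4.0%, and ask what the handling could add or remove.

MRS brings yeast, meat and casein-derived material, which might be mistaken for bacterial protein. But a false entry needs two unique peptides matched at high resolution, passing the error threshold in all three flasks. A conserved yeast protein might occasionally manage it, but we would need about fourteen false entries just to move our answer to 3.5%. That is unlikely, and an uninoculated blank plus broth sequences in the search would expose them.

Losses are more plausible. The filter adsorbs some protein, acetone recovers small proteins unevenly, and broth peptides take up part of our 750 nanograms. Tween 80 from MRS can suppress ionisation and survive C18, although much is discarded with the acetone. Alkylation and long digestion modify some peptides, but proteins usually offer several others. These effects hide scarce proteins, making our count dependent on the method without invalidating those we found.

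Finally, 48 hours in acidifying broth allows some lysis, and spinning and filtering remove cells but leave their released contents. Cytoplasmic and shed surface proteins will therefore appear. That would undermine a claim of secretion, but we asked only what is detectable outside the cell.

We would report 4.0% (110 of 2,732), described as the share of predicted proteins reproducibly detected in cell-free supernatant after 48 hours in MRS with this workflow. It includes secreted, shed and lysis-released proteins, and probably undercounts everything present.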